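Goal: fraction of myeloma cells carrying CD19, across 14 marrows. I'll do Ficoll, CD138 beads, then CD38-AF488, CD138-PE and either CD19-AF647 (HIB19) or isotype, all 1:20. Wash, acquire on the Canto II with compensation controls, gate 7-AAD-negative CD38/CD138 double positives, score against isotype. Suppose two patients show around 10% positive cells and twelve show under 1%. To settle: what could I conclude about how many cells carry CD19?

Let's follow a myeloma cell through. During waits and Ficoll it can shed CD138, so we may lose it at the beads or gate. Prompt processing should keep that bias modest. A normal plasma cell travels the same route and usually carries CD19, so it could contribute to our 10%, particularly in a lightly infiltrated marrow.

Now our cell meets the antibody. With thousands of CD19 molecules, it shines clearly above isotype. With tens or a few hundred, it still binds antibody, but its brief passage through the laser yields a signal that overlaps background. We score it negative although CD19 is there. Conventional cytometry needs roughly hundreds to a thousand or more molecules for clear separation, and myeloma typically downregulates CD19, so this could hide a large fraction. Neither isotype nor compensation reveals that loss.

We can conclude that about 10% of recovered plasma cells in two patients, and under 1% in twelve, have CD19 detectable by this assay. The fraction carrying any CD19 could be much higher in all fourteen. To measure it, we need a more sensitive method, such as single-molecule microscopy with CD19-negative controls. Calibration beads would define our flow limit, and light-chain restriction would check that the positives are myeloma.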